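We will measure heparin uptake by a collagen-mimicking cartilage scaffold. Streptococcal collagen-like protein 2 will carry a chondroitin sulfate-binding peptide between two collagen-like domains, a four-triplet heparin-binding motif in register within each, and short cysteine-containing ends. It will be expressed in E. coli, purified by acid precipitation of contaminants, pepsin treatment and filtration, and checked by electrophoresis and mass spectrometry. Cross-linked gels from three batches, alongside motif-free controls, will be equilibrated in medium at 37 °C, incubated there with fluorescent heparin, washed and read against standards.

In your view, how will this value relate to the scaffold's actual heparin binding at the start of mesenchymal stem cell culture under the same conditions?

Heparin binds clusters of basic residues displayed on the collagen triple helix, so uptake depends on intact, folded protein. Pepsin could cut the non-helical insert or ends, but electrophoresis and mass spectrometry would reveal that. This bacterial helix also melts near body temperature, so a cold assay could overstate binding in culture. Here, however, the gels are equilibrated and assayed in medium at 37 °C, and any unfolding or competition from medium components is already reflected in the reading.

The value should therefore be a good estimate of the scaffold's wash-resistant heparin binding at the start of culture, with the excess over motif-free controls giving the motifs' contribution.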